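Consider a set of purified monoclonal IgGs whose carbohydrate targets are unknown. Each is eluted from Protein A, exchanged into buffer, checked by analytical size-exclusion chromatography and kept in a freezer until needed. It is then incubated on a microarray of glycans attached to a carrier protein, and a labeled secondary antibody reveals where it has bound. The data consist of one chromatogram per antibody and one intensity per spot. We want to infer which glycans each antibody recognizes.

Start with what the scanner counts, which is any retained IgG. As a simple model, write:

Signal = background + binding by intact IgG + binding by damaged IgG.

We want the second term. Freezing in plain buffer and exposure to acid increase the third, probably through aggregation or partial unfolding. Damaged IgG favors certain spots, so its contribution resembles specificity and survives background subtraction.

Chromatography reports the size distribution of the bulk protein, whereas the array reports whatever sticks. A small sticky fraction could therefore give bright spots without visibly changing the trace. The procedure follows from these facts.

1. The third term cannot be reliably subtracted, so prevent it. Keep acid elution brief and, where possible, follow it with preparative size exclusion.
2. A baseline is needed, so measure concentration and reserve unfrozen antibody for early profiling.
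3. Most importantly, stabilize before the first freeze, since additives are not known to reverse damage. For antibody volume V, add V/4 of 1 M trehalose to reach 0.2 M, or V/9 of 10% bovine serum albumin (BSA) to reach 1%. Multiply the antibody concentration by 0.8 or 0.9, respectively. BSA interferes with absorbance, chromatography and labeling. If trehalose might compete with a glucose binder, compare both.
4. Damage accumulates with each cycle, so quickly freeze single-use aliquots, store them at −80 °C and thaw once in water.
5. Only the array shows whether false binding remains, so run an identically handled antibody against a protein. Compare fresh and deliberately stressed portions to locate vulnerable spots, such as dinitrophenylated BSA and Kdo trisaccharide.
6. True recognition should follow structure, so favor hits supported by related glycans. Distrust those that track charge, need one linker or appear in the control. Set aside antibodies binding only vulnerable spots, retest important ones fresh, and confirm hits independently.

The supporting evidence is narrow. For long storage, other buffers or other isotypes, check against your unfrozen baseline.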